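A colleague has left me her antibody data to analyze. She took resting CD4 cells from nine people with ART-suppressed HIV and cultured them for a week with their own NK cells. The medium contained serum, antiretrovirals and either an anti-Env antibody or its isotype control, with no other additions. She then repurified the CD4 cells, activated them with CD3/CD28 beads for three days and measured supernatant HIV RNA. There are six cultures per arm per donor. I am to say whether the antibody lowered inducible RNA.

My first question is what these cells experienced before the beads. If they had spent the week with a PKC agonist, that exposure alone could have lowered their later response in some donors, perhaps by depleting or desensitizing the responsive cells. Even a matched isotype would then leave a null result ambiguous, and I would want vehicle and agonist-only cultures from everyone.

But her first week included no latency-reversing stimulus. The beads were the first activation these cells received in culture, so there is no agonist effect to measure. The ordinary comparison with isotype is right, and I will do it as follows.

1. I will check in her records that antibody concentrations and NK cell ratios matched between arms, and that equal numbers of viable CD4 cells went onto the beads.
2. I will confirm that each donor's isotype values sit far enough above the quantification limit for a decrease to show, and note any that do not.
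3. I will take the median of the six antibody cultures, T, and of the six isotype cultures, C, and calculate percentage reduction as 100 × (1 − T/C).
4. I will compare the two sets of cultures within each donor using a rank-sum test.
5. I will show all nine donors and test their log T/C ratios together with a signed-rank test.

In the write-up, I will call a decrease a reduction in inducible RNA, because this assay does not count dead infected cells. If there is no decrease despite a good control signal, I will report no detectable effect under these conditions. Resting cells display little Env, which limits how widely that conclusion applies, but her two arms answer the question I was given.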